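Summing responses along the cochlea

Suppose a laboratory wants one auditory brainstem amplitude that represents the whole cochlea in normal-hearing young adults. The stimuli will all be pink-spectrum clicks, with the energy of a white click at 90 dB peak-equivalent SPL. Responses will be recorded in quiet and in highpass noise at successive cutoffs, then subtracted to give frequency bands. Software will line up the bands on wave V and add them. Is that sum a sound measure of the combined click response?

It is. Caution is needed when a pink chirp is played at this level, since basal responses then shrink by up to a third relative to a matched click, and shifting click waveforms cannot predict that loss. Here the ear receives only clicks. Their frequencies arrive together, and the shifting takes place after recording, where it cannot alter what the cochlea did. Subtract the recordings at adjacent cutoffs, move each band so that its wave V falls at a common latency, and add the bands. Report the sum as the aligned click response, as planned.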